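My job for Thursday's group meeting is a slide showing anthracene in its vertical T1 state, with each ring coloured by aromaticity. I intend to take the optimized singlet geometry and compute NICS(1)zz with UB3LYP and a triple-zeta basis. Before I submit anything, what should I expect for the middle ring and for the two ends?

I expect a strongly positive middle ring, about +45 ppm or more, and weakly positive ends. It would be easy to colour all three antiaromatic, but only the middle one keeps that colour across methods. The ends are nonaromatic with full π-space CASSCF and weakly aromatic with UHF.

Seeing ⟨S²⟩ near 2 shouldn't reassure me. Even then, UB3LYP is some 10–30 ppm more positive than CASSCF for this state. I can't tell from the gap whether UB3LYP overshoots or CASSCF undershoots, and it varies by ring, so I won't subtract a constant.

What I need is a UHF-GIAO job with the same coordinates and basis. Any ring with opposite signs, or with either value near zero, gets marked method-dependent. If there's time, I'll add state-optimized CASSCF(14,14) in Dalton as a third view, taking only the orbital shielding. That is feasible with 6-311G(d), so I'll use that basis throughout.

I'll draft the slide with an antiaromatic middle and hatched, method-dependent ends, and print both numbers in each ring.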